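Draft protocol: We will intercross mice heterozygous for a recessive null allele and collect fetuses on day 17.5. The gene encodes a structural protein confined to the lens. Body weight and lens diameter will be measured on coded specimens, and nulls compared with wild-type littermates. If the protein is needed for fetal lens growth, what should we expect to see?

Comments: These controls share a mother with the mutants, and harm common to both groups would go unseen. Shaving and scrubbing horse skin, for instance, can ulcerate control sites and mask an injection's effects.

For that to happen here, the mutation must alter the shared pregnancy. With Dio3, which regulates thyroid hormone in uterus and placenta, even wild-type littermates can be delayed. A structural protein inside the lens has no plausible route to the mother's uterus or a neighbouring fetus. Expect normal littermates, and smaller lenses in nulls if your hypothesis holds.

1. Run the intercrosses as drafted.
2. Measure before decoding genotypes.
3. Compare littermates, with litter as a random effect.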